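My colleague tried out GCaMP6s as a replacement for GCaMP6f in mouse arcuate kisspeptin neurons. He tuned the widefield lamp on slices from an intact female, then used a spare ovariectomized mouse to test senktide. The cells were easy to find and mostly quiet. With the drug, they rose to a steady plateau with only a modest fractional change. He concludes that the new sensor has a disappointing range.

The plateau may be the camera's maximum, so he should check the raw counts before rejecting the sensor. With GCaMP6f, gonadectomy can brighten resting kisspeptin neurons severalfold without apparent extra protein or more frequent events, even under a constitutive promoter. Quiet cells can therefore already be near saturation. Whether GCaMP6s shares this behavior needs testing. He should compare both tissue types at one nonsaturating setting, then pilot senktide in each, lowering and recording lamp power until peaks fit at unchanged exposure and gain. Any clipped recordings must be repeated.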